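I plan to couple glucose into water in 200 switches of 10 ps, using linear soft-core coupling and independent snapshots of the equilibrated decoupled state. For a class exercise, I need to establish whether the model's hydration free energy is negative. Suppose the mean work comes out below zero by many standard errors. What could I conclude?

You are making room in a liquid faster than it can comfortably respond, and a system that trails its driving force absorbs extra work. Water may well stay inside the growing sugar and be expelled late, raising your mean.

If you needed the magnitude, that would matter. One can reduce the delay by adding enveloping distribution sampling to the soft cores, with a negative smoothness parameter scaled to the span of the energy gap and an offset sliding between its end-state averages.

Your question, though, concerns only the sign. By the second law, mean work from an equilibrium start is at least the free-energy change. Late expulsion could hide a negative free energy, but could never make a positive one look negative. You could conclude that hydration is favourable in this model, so run the switches as planned.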